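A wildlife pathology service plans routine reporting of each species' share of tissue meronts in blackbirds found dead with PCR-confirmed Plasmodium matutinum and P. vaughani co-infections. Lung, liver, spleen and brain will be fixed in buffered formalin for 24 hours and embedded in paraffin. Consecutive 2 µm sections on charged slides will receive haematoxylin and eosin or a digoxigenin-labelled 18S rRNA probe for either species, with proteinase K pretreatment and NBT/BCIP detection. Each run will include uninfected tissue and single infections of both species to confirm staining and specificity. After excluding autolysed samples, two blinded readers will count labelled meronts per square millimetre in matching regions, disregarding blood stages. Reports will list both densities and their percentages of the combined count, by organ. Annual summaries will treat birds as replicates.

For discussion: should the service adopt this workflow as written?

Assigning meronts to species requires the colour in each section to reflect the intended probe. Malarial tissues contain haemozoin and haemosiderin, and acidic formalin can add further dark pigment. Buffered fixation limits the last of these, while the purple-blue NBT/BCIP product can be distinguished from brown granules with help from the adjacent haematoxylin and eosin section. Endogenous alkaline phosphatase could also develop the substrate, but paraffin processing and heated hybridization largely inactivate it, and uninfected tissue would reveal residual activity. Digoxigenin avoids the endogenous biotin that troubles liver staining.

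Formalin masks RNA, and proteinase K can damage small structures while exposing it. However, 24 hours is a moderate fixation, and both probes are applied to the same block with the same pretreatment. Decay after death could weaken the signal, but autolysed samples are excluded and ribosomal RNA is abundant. The single infections would expose cross-hybridization or outright probe failure, but do the two probes together find every meront in a co-infected bird? Percentages of their combined count always total 100, so any loss would silently favour the better-detected species. Reasoning only makes this possible. Limited experimental evidence indicates that such probes can pass these controls yet miss meronts in some co-infections, for reasons still unclear.

The service should add a genus-wide Plasmodium probe for every specimen. Cut four consecutive sections per block, for the P. matutinum probe, the genus probe, the P. vaughani probe, and haematoxylin and eosin. Count matching regions to obtain species densities A and B and genus density G. If A + B matches G within the variation between repeat genus sections, report percentages as planned. If it falls short, report 1 − (A + B)/G as unassigned, and give the P. matutinum share as a range from A/G to 1 − B/G.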